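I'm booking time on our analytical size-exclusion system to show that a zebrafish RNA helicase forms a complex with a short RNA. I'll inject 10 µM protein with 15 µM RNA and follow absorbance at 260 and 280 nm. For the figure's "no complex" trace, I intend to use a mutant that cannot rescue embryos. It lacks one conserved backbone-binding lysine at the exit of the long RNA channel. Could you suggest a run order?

Test the mutant before assigning it that role, and plan initially for it to carry RNA through the column. A protein lacking one peripheral contact can be seriously defective in cells yet give a nearly wild-type pulldown at micromolar concentrations. Co-elution could well behave likewise. The pulldown findings themselves depend on the lab, so let your own traces decide.

1. Inject the RNA alone and each protein alone, to establish elution positions and baseline 260/280 ratios.
2. Inject wild type with RNA, then mutant with RNA, using identical buffer and your planned concentrations.
3. For each mixture, estimate the share of input RNA that moves into the protein peak, allowing for the protein's own absorbance.

If the shares are similar and above baseline, report that the mutant still forms the complex under these conditions. Get Kd values by biolayer interferometry or gel-shift titration before comparing affinities.

Label the mutant trace "no complex" only if wild type shifts the RNA and the mutant leaves it all free. Otherwise, use the separate protein and RNA runs as the figure's references.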